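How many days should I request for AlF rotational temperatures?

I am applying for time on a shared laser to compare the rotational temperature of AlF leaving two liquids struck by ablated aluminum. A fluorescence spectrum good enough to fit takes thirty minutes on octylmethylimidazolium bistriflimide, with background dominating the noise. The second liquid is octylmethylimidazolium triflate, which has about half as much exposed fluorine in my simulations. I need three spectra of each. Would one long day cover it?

The anion can shift AlF yield by an order of magnitude even when the fluorine sits in the same kind of CF₃ group. Your factor of one-half therefore cannot set the schedule. Use a measured triflate response, starting with r = 0.07–0.10 relative to bistriflimide with the same cation.

With background dominating, equal signal-to-noise costs 1/r² times as long. Each triflate spectrum becomes roughly 50–100 hours, where exposure would suggest two. In one day, the weak lines that constrain your temperature would stay buried. If you can suppress background until signal shot noise dominates, the multiplier falls to 1/r, or about 10–14.

Request a short pilot first, since those ratios come from one apparatus. Sit on a strong spectral feature at high fluence, alternate the liquids at that fluence, and integrate over ablation–probe delay, stopping before wall-scattered AlF arrives. If triflate is weaker still, try an independent batch verified by proton and fluorine NMR. Then request 1.5 × (1 + 1/r²) hours plus setup, using your own r, or reduce the number of lines you scan.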